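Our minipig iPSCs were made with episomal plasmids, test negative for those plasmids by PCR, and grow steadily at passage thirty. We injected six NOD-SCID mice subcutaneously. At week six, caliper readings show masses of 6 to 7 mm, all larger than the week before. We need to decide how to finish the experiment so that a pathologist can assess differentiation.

Start with what produces the caliper reading. A roughly spherical graft has volume πd³/6, and that volume rises while tissue accumulates faster than it is lost.

In a line that needs doxycycline-induced factors to self-renew, accumulation may depend on the drug even after engraftment. Removing it can halve the diameter in about a week, leaving an eighth of the tissue. Such grafts are best grown to nearly 10 mm under induction and collected about seven days after withdrawal.

That argument requires a transgene on which growth depends. Your cells have lost their plasmids and continue to self-renew, so there is no induction to maintain or remove. Growth and differentiation can proceed together.

Finish the ordinary teratoma assay. Keep measuring the masses and checking the animals, then harvest at your usual approved size or time endpoint, earlier if welfare requires. Fix the tissue, section several regions, and have the pathologist look for ectoderm, mesoderm and endoderm. Support the histology with lineage stains and a pig-specific marker.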